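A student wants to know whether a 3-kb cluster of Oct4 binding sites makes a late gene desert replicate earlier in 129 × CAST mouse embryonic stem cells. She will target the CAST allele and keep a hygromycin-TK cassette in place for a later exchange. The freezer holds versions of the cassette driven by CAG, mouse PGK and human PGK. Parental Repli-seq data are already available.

**Which cassette should she take, and why?**

She should take human PGK and confirm its identity by sequencing. Mouse PGK looks like the mild, natural match for mouse cells, but it can advance a late domain, and CAG can advance it further. Either could imitate or conceal the cluster's effect. Human PGK gives resistance and usually leaves timing unchanged.

**What could make that choice fail?**

A long transcript could. Human PGK can advance timing when it drives a gene on the order of 100 kb, probably through elongation. She should keep the transcript short and terminated, orient it away from long genes, and check for readthrough by allele-resolved nascent RNA sequencing.

**How does she show that it is harmless here?**

Evidence directly comparing the promoters is limited to one locus, so she inserts the cassette alone at her site. From replicate log2(early/late) values in 50-kb bins, she calculates (CAST − 129) in edited cells minus (CAST − 129) in parental cells. Neither individual bins nor the domain average should advance beyond replicate variation. Multi-fraction Repli-seq makes that null more convincing in very late DNA.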